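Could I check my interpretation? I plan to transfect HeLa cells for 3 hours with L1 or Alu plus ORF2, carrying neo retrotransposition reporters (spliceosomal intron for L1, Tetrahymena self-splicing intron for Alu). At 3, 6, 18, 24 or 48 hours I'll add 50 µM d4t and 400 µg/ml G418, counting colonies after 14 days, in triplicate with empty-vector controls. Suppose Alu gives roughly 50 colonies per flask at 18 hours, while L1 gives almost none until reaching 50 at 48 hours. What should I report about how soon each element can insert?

Since d4T blocks reverse transcription, the colonies at each time point represent events that got through that step before the drug took hold. The 14 days of selection just make those events visible. The drug needs some time to be phosphorylated, but that lag applies to both elements in the same cells.

The reporters do use different introns, so could slower splicing be making L1 look late? To explain your result, it would have to hold L1 back by roughly 30 hours. Spliceosomal introns are typically removed within minutes to tens of minutes, and the Tetrahymena intron also splices quickly relative to your sampling intervals. Even a difference of an hour or two would leave nearly all of that gap, so it doesn't alter the interpretation.

That leaves what the time points can resolve. Alu has already produced plenty of events by 18 hours, so its onset is earlier than that, and your 3- and 6-hour flasks will show how much earlier. L1 has produced almost none by 24 hours, so its main onset falls somewhere in the following day.

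Assuming the empty-vector flasks are clear, I would report that in this HeLa assay, Alu supplied with ORF2 can insert within 18 hours of transfection, whereas L1 needs more than 24 hours to insert appreciably and reaches a comparable colony count by 48 hours.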